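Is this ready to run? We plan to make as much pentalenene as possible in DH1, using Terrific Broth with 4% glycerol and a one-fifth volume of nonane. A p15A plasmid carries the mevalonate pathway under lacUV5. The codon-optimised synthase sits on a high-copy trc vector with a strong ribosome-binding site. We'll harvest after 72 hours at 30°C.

I'd change the strain first. You have enlarged the flow into an intermediate while assuming that its consumer will cope. Where the consumer is scarce, it caps output, and the backlog may inhibit the steps that feed it. Here the backlog would be FPP, which inhibits mevalonate kinase and probably compounds the shortage. You could forfeit about 70% of the attainable pentalenene from cultures that seem to work.

Codon optimisation, high copy number and a strong ribosome-binding site don't guarantee that trc will supply enough synthase. Clone the synthase by itself under T7 on a ColE1-type plasmid, and use DH1(DE3) to provide the polymerase. Keep the lacUV5 pathway and your culture conditions. Include the trc version in that same host as a control, and compare titres at 24, 48 and 72 hours before committing to large batches.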